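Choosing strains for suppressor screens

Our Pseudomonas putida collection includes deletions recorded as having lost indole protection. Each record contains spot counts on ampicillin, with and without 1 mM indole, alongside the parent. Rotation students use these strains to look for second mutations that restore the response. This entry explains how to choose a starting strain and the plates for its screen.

A deletion that fails at 1 mM may respond at another concentration. Its apparent suppressors might merely move the effective dose back, so establish the phenotype first.

1. Choose ampicillin levels that inhibit parent and deletion strongly and similarly, so that baseline sensitivity does not distort the comparison.
2. Test each strain at 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without drug. This is the essential step, because adjusting ampicillin alone can leave a displaced response hidden.
3. Bag each indole level separately, since the vapour protects, and count at 24 hours for consistency.
4. Divide each drug count by its drug-free partner, then by the same ratio without indole, and take log10. This separates protection from effects on ordinary growth.
5. If scores stay near zero, try 0.05 mM, 2 mM if tolerated, and adjacent ampicillin levels. Shifts can go either way, and the evidence, mostly qualitative and from P. aeruginosa, cannot predict yours.
6. Screen for bypass suppressors only where the curve stays flat and complementation restores protection. A strain reproducibly protected at any dose still has the response.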